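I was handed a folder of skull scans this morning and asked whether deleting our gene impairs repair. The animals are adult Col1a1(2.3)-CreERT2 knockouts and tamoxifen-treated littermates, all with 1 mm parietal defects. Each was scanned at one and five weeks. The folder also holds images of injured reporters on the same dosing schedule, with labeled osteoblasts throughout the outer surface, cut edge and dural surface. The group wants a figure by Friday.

The obvious starting point is to compare microCT bone volume and defect closure between genotypes. Is there any reason that would mislead me here?

It would if deletion reached only part of the repair tissue. SMA-CreERT2, for instance, mostly misses the dural side, which makes more than half the new bone. A strong loss elsewhere can then disappear into the total, and each surface needs its own tracing.

These mice carry a broad osteoblast driver, though, and the reporter labels all three sites under our dosing. There is no large untargeted compartment to mask a loss. The pooled measurement suits the question, so I will use it.

I'll code the files to hide genotype, align the scans, and apply one threshold and a fixed region covering the hole and its margins. For each mouse I'll calculate bone volume and the change in open defect area from week one to week five. Friday's figure will show individual animals, with the genotype differences and their confidence intervals.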